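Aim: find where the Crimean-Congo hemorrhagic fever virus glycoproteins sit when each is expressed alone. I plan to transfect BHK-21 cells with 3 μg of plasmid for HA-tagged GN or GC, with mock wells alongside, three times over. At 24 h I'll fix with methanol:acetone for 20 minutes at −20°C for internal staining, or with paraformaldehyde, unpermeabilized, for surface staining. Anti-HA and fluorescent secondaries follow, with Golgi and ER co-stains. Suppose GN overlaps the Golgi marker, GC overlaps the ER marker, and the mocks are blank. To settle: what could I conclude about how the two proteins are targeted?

The comparison is between two proteins with the same tag, host cells, fixation and antibodies, so most staining artefacts should affect both alike. Blank mocks exclude antibody background, although they do not experience the burden of making a glycoprotein. Overexpression could therefore leave protein backed up in the ER. To explain the result, however, it would have to block nearly all GC export while allowing GN through. That is unlikely from load alone, especially if dim and bright cells show the same pattern.

One effect that need not cancel is folding, since GC normally matures alongside GN from a shared precursor. Alone, it could be held by ER quality control instead of a dedicated retention signal. This limits the mechanistic claim but leaves the localisation intact.

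The supported conclusion is that GN carries enough information to reach and accumulate in the Golgi without GC, whereas GC alone remains in the ER at steady state. This suggests that GC depends on GN for Golgi delivery, which co-expression would test. Negative unpermeabilized staining would additionally indicate little surface accumulation, provided the HA tag lies on the ectodomain.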